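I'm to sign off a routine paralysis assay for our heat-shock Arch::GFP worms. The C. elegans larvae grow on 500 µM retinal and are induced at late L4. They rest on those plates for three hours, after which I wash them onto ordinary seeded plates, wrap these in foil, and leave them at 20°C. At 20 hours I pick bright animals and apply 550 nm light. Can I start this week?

What catches my eye is how briefly the feeding overlaps a slow process. Switching on a gene doesn't deliver its protein at once, and a cofactor that isn't retained can be gone before there is much to bind it.

Three hours after induction there is virtually no Arch activity, and full effect takes about 12. Free retinal, judging from behaviour alone, becomes insufficient within about 6 hours of withdrawal. I might have hoped for a partial response, but removal at three hours gives essentially no paralysis, just like removal at once. Picking bright worms won't help, as they glow equally well unloaded. I would end up faulting the lamp or the line.

So the protocol needs one change before I start: retinal has to stay until the protein has accumulated. I'll leave the worms on it right up to the 20-hour test, with a never-fed group for comparison. If the wash is essential, I'll move both wash and test to 24 hours, when Arch is loaded and will work for at least another day unfed.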